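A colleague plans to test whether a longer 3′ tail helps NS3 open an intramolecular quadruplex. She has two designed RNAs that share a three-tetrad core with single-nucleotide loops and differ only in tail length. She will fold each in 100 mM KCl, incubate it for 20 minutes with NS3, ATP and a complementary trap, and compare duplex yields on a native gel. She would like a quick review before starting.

Most people would do as she proposes, subtracting a trap-only lane and calling the RNA with more duplex the better substrate. That cannot answer her question. A tailed, short-loop model RNA like this also assembles into an intermolecular quadruplex in potassium. NS3 produces substantial duplex as that form is depleted, with no measurable fall in the intramolecular band. Since the enzyme disrupts more of the assembly than trap alone, the misleading signal survives subtraction. A difference between her RNAs could thus have nothing to do with the intended fold.

She should collect time-zero and later samples for both RNAs, with and without NS3, and express each band as a proportion of everything in its lane, slow material included. For each reaction, she should subtract the final intramolecular proportion from the initial one. If duplex consistently rises by more than this, it has an additional source.

A level band should be written up as showing no detectable net intramolecular unfolding. I recommend going ahead, with the tails ranked by intramolecular loss beyond their own controls.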